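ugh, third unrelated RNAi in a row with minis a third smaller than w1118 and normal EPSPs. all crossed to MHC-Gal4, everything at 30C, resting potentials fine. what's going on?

My bet is that the phenotype comes from MHC-Gal4 or its background, since all three knockdowns carry it and plain w1118 doesn't. Gal4 is more active at 30°C, and a muscle driver alone can shrink minis by about a third. The normal EPSPs would fit homeostatic compensation, with extra release making up for smaller minis.

Cross MHC-Gal4 to w1118 and to a neutral hairpin, such as luciferase or mCherry RNAi, ideally from the same library. Raise these alongside w1118 and one RNAi crossed to w1118, all at 30°C and matched density, then record about eight to ten muscles each on shared days.

If the driver alone gives small minis, you have your answer. If only the driver with the neutral hairpin does, suspect hairpin expression in general or that stock's background. If the undriven RNAi does, suspect the library background or insertion site. Should all three look normal, the knockdowns may be real, and each deserves a second independent hairpin.

Check input resistance too, because leakier or larger muscles give smaller minis even with good resting potentials. If it's unchanged, GluRIIA staining is the next thing to try.

From here on, score hits against the driver with the neutral hairpin, which may well make these three negative. Don't also require a difference from w1118, since losing compensation can return quantal content to the wild-type value. If that baseline leaves minis too small to measure comfortably, drop to 25°C or try 24B-Gal4 or C57-Gal4, but measure the driver alone again, as neither change is sure to remove the effect. Heat can also limit compensation, so retest any apparent failure at 25°C, checking that the knockdown still works.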